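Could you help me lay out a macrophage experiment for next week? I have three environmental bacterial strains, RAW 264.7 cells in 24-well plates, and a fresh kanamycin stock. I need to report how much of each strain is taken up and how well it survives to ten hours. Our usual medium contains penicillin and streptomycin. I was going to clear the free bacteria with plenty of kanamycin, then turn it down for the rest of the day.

The most important change is to remove antibiotics entirely once the free bacteria are dead. Macrophages pinocytose kanamycin, and hours of exposure can depress intracellular counts even at a concentration that does little in medium. Your most sensitive strain could look like a poor survivor for that reason alone.

1. Follow each strain's killing over time in your culture medium. Select the lowest dose that kills all three completely in one to two hours. Fairly resistant organisms may require 500 µg/ml.
2. Wash the cells into medium without penicillin or streptomycin. Plate each inoculum and infect for one hour at about one bacterium per cell.
3. Wash three times and apply your selected dose for two hours.
4. Remove the drug with three 1 ml washes of warm antibiotic-free medium. Lyse and plate baseline wells to count colony-forming units (CFU).
5. Add 500 µl of warm complete medium, free of every antibiotic, to the remaining wells.
6. Plate supernatant immediately, at about hours six and eight, and just before the last lysis.
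7. At hour ten, confirm that the monolayer is intact, then wash, lyse and plate.
8. Report percentage uptake as 100 × baseline CFU / inoculum CFU, and survival as final CFU / baseline CFU.

Pilot this first, checking that supernatant CFU per well stay well below lysate CFU. A stray bacterium doubling every 30 minutes can multiply roughly 16,000-fold in seven hours. If regrowth is substantial, improve the kill and washes, exchange the medium periodically, or end sooner.

Should continued antibiotic prove unavoidable, use the lowest effective dose and keep drug-free wells alongside. Distrust differences that occur only with the drug and follow sensitivity to it. No safe dose or correction factor has been established, so use those paired wells to gauge the effect, especially if your strains remain in phagosomes, where its size is less certain.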